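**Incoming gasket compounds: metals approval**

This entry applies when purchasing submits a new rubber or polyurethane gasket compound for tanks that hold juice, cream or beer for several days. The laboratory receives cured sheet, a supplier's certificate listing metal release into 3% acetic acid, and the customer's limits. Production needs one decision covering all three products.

1. Immerse separate replicate pieces in 3% acetic acid and 50% ethanol at 2 mL per cm². Ethanol can release far more lead or nickel, so a compound certified in acid may still fail. Acid usually releases more zinc and aluminium.
2. Hold both sets for ten days at 40 °C, because lead can emerge slowly.
3. Measure by ICP-MS alongside blanks for each liquid, so that contamination is not mistaken for release.
4. Approve only if every element's higher result meets its limit, because the harsher liquid varies with both metal and compound.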